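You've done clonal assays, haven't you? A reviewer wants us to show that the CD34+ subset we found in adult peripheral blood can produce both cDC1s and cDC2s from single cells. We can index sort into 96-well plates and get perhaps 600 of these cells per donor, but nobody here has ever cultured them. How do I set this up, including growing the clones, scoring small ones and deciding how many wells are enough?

I haven't run them myself, but I'd use MS5 stroma, which supports both subsets, and pilot with your adult cells alongside cord progenitors.

1. Plate about 25,000 mitomycin-treated MS5 per flat-bottom well a day ahead, in alpha-MEM with 10% serum.
2. Index sort single cells into FLT3L (100 ng/mL), SCF (20) and GM-CSF (10). Include empty and 20-cell wells.
3. Replace half the medium weekly and harvest at days 14 to 21, guided by bulk wells.
4. Acquire whole wells, identifying live human CD45+ HLA-DR+ CD14-negative cells as CLEC9A+ CD141+ or CD1c+ CLEC9A-negative.
5. Predefine positivity above empty-well background, perhaps five events per subset. Small clones cannot exclude bipotency.
6. Plate about 500 cells from each of three donors. If 10% grow and 10% of those produce both, expect five per donor.

Also pilot irradiated human bone marrow mesenchymal stromal cells mixed 3:1 with OP9-DLL1, which can grow adult blood progenitors better in bulk than OP9/OP9-DLL1. Results vary between labs, so check single-cell growth and both subsets before choosing.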